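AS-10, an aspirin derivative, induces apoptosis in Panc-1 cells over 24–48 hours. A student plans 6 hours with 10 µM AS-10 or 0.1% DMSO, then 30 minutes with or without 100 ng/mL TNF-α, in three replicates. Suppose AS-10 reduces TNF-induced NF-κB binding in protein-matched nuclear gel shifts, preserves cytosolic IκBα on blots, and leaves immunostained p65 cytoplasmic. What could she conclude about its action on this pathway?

TNF-α normally activates IKK, which phosphorylates IκBα and marks it for degradation, freeing NF-κB to enter the nucleus and bind DNA. The three results fit an interruption of that sequence: IκBα survives, p65 stays in the cytoplasm, and nuclear extracts contain less binding activity. A compound that blocked only nuclear import or DNA binding would still allow IκBα to disappear.

Since AS-10 eventually causes apoptosis, could the weak response simply come from dying cells? That would require a large share of them to be incapable of signalling by 6.5 hours, whereas the apoptosis develops over 24–48 hours. Matching nuclear protein also means that having fewer cells would not itself weaken the shifted band. Moreover, cells that had lost membrane integrity would tend to lose cytosolic proteins or detach, while here IκBα is retained and p65 is seen in the cytoplasm of individual cells. Cell death is therefore an unlikely explanation.

She can conclude that **AS-10 inhibits TNF-α-induced canonical NF-κB activation in Panc-1 cells, acting at or upstream of IκBα degradation**, so that p65 remains in the cytoplasm and nuclear DNA binding falls. The precise target could lie anywhere from the receptor complex through IKK to the degradation machinery, and the inhibition is in place well before the main apoptotic response.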